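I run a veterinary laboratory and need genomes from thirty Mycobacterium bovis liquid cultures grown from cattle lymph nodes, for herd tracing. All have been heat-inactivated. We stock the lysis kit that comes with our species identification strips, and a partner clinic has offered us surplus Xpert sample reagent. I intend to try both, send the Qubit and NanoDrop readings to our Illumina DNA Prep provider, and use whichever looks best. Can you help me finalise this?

A quick ranking by those readings could select the reagent that fails and discard the one that works. With M. tuberculosis, Xpert buffer can produce plenty of measurable DNA but no usable library, while extracts with poor A260/230 ratios often sequence well after bead purification.

Decline the Xpert reagent and try your strip kit, assuming it is GenoLyse. Its denaturing alkali looks incompatible with tagmentation, but cleaned extracts can match CTAB in practice. This rests on little evidence, from another organism, so check it on your material.

Divide several cultures, including the thinnest, between GenoLyse and CTAB. Wash and DNase-treat the cells first. Give the GenoLyse portions ten minutes at 95°C and spin out the debris. Precipitate 190 µL with 19 µL of 3 M sodium acetate and 1 mL of cold absolute ethanol for an hour at −20°C. Pellet, wash with 70% ethanol, dry, resuspend in 20 µL of water and clean with AMPure XP at 1:1.

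Screen with a mycobacterial PCR of roughly 600 bp. Process the remaining cultures once library concentration, fragment length, mapping and depth hold up against CTAB.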